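See little Hedgehog protein coming out of cultured fly cells, and you might hastily decide that it's stuck to their membranes. But its maturation consumes cholesterol, which these cells can't make. During overproduction the medium can supply too little, and unfinished protein stays inside.

Now take worms given auxin to destroy a tagged protein. High doses from ethanol stocks can reduce the bacteria they eat, though we don't know why, so underfeeding may be read as protein loss. Both experiments can end up measuring the food supply.

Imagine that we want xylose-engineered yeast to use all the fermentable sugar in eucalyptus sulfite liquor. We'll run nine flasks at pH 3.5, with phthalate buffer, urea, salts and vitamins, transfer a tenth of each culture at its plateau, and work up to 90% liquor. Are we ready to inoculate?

Once again we're raising demands without checking provisions, which invites us to mistake deprivation for a defect. Our urea mixture is the doubtful supply, like the cholesterol or the bacteria. Xylose, eaten last, is the work left undone. If cultures stall before it, we probably select only hardy, quick starters, and then fault the engineered pathway. And here, supplementing at the end may be too late, because selection has already happened.

So change the plan first. Put about six flasks on 10 g/L yeast extract to let them grow through the xylose phase. Replace that generous transfer with a restart at OD600 0.1 or less. Afterwards, screen isolates in strong urea-mineral liquor, lowest residual xylose first. Some extract-evolved lines can do the job there, and you must find which.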